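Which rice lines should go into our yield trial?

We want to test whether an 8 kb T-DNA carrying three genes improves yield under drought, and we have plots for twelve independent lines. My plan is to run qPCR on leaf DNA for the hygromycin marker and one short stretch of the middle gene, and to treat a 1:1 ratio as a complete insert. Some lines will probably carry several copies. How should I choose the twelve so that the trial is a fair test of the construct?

Best answer: Comparing one internal target with the marker is the usual screen, but it passes any truncation that spares those two sites. You could plant lines lacking a whole gene and then blame the construct for their yield.

Design overlapping 1–2 kb probe assays from border to border, each with its own standard curve. Divide every region by the marker, normalise to intact plasmid mixed into wild-type rice DNA, and set aside a line if any ratio drops repeatably. Measure a single-copy rice gene too. Favour single-copy lines, since intact copies dilute the signal from a broken one and separate fragments can add up to a normal profile.

Spanning the sequence like this cuts missed HPV integrations in cervical brushings from about a quarter to under a tenth. Your error rate and best cutoff could be quite different. Start at 0.9, check the scatter in about ten intact replicates, and compare the calls with junction sequencing in both passing and failing lines.

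Once those agree, give the plots to twelve single-copy lines that retain every region.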